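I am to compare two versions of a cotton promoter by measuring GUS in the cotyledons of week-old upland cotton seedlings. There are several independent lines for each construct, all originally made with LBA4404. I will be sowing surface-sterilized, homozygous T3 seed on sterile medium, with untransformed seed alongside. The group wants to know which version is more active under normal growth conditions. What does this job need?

LBA4404 catches my eye. When cotton seedlings are inoculated for a transient assay, it can give much more GUS than EHA105 or GV3101, along with the strongest wound-marker induction. For that job I would start from EHA105 and 0.01% Tween 20.

But these are T3 plants. They inherited the reporter, and nobody will inoculate them, so the strain used generations ago has no bearing on this assay. I will extract the cotyledons, measure 4-MU per minute per milligram of protein, subtract the untransformed background, and compare the promoters across their independent lines as usual.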